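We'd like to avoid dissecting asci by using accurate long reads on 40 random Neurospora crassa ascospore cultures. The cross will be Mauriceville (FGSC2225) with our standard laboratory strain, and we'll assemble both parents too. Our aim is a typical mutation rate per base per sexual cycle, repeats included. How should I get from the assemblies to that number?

Every assembly will be a mosaic of segments from two parents. Most of its new mutations come from repeat-induced point mutation (RIP), which acts before the parental nuclei fuse. Mauriceville's native repeats undergo very little RIP even with a proficient mate. Since they sit in the roughly half of your sequence that comes from Mauriceville, dividing all mutations by all bases will give about half the proficient rate, whatever the read length.

1. Partition each assembly into parental segments using the variants that distinguish the strains.
2. Call new mutations against the matching parent.
3. For each parent, look for clustered C-to-T or G-to-A changes in duplicated sequence with good read support. Proficient strains vary widely, so the sign of deficiency is a near absence across many progeny.
4. Divide each parent's mutations by the callable bases inherited from that parent, summed over all 40 cultures.

Once you have confirmed RIP in the laboratory strain's segments, use their rate as your proficient estimate, and report Mauriceville's on its own line.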